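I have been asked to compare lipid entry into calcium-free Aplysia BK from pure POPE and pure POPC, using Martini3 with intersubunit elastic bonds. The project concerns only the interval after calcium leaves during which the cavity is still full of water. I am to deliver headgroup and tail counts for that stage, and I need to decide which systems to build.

My first thought is that this model stays wet where atomistic pores usually dry. That matters when a membrane comparison is meant to cover the dewetted state, because excluding water boosts lipid entry and can practically wipe out the difference. Such a question would call for paired wet and dry runs.

But this project asks only about the water-filled stage, which ordinary runs represent. I will solvate both systems normally, sample tens of microseconds each across independent replicas, and report the counts as lipid entry into the hydrated pore.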